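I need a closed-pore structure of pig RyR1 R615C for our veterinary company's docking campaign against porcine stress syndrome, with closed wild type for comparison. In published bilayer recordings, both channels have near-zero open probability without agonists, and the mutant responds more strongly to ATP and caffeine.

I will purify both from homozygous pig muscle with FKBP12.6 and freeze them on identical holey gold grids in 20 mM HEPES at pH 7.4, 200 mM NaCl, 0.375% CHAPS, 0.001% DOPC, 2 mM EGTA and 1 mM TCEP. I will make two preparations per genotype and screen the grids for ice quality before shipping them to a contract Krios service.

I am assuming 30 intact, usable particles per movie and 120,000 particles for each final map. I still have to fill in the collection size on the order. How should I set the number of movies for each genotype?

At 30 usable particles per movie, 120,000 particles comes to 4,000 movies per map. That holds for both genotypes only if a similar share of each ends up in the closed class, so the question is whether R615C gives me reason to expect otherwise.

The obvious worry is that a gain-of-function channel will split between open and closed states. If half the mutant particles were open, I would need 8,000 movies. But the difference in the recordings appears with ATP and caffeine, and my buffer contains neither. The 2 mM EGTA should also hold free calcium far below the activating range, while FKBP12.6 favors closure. Yet those recordings were made in a membrane, so do they apply in CHAPS with a trace of lipid? Replacing the bilayer could itself shift the balance toward opening. Two channels can both look silent at rest while one is much nearer its threshold, and the stronger agonist response suggests that R615C is that channel. It could be mostly open on the grid even while identically prepared wild type stays closed, and ice screening would not tell me.

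The number I need is therefore 4,000 divided by each genotype's measured closed fraction. If only a fifth of the mutant particles were closed, that would mean 20,000 movies, and with no usable closed class, no affordable order would deliver the map.

I will order a pilot of about 1,000 movies per genotype, classify the particles by their inner helices and gate, and size the two main collections separately from the results. If closed mutant particles are too rare, I will change the detergent or lipid conditions for both genotypes before buying more time.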